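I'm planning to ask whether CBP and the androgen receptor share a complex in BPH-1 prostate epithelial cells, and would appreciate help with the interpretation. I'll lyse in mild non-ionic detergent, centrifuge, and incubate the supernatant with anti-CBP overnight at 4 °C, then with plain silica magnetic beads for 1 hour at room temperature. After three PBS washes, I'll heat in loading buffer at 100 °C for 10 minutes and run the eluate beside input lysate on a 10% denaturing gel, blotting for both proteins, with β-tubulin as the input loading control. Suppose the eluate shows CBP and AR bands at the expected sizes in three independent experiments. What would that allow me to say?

Let's draw the chain we need: bead, antibody, CBP, AR. The first link is missing, because plain silica has no protein A, protein G or coupling chemistry to capture the antibody selectively. It does adsorb many proteins, so some antibody will stick along with a broad sample of the lysate. PBS washes will leave much of that behind, and boiling in loading buffer will release it.

Our blot reports only that a protein reached the eluate. If CBP and AR never touched, we could still see both bands, because each could adsorb independently. Retaining even a percent or so of the input could suffice, which is quite plausible on unblocked silica, and it would recur in all three experiments. Tubulin in the input tells us nothing about this background.

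We should also check the AR band's identity. BPH-1 cells generally express little or no AR, so a band near 110 kDa needs confirming by knockdown, alongside a positive lysate such as LNCaP.

As planned, we could say only that material recognised by both antibodies was retained on silica, most likely nonspecifically, which does not establish a complex. We should switch to protein A/G beads, add matched IgG and no-antibody controls, and probe the eluates for tubulin too. If verified AR is clearly enriched with anti-CBP, ideally after nuclease treatment and with a reciprocal pull-down, we can say that the two share a complex in lysate, though they need not bind directly.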